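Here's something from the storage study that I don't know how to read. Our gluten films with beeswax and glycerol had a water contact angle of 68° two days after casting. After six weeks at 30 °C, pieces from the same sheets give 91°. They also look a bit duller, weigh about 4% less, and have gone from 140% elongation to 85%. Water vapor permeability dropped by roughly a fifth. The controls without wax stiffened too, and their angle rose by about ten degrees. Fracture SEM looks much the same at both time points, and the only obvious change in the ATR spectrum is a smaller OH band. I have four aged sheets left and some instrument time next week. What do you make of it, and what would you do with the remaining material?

My best bet is that the films lost water, and perhaps some glycerol, while wax migrated or recrystallized at the surface. Drying fits the weight loss, smaller OH band, lower permeability and stiffer controls. Wax bloom would explain the dullness and extra angle increase, and fracture SEM could miss it, though unchanged wax bands leave it unproven.

Recondition pieces from one sheet to constant weight at your original test humidity, then repeat elongation and permeability. Recovery points to water loss, while persistent stiffness suggests glycerol loss or protein aggregation.

Use the second for SEM of both faces at low voltage, and the third for contact angles before and after a brief hexane rinse, alongside wax-free controls. Surface crystals and a larger drop than the controls would support bloom. Keep the fourth sealed for repeats.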